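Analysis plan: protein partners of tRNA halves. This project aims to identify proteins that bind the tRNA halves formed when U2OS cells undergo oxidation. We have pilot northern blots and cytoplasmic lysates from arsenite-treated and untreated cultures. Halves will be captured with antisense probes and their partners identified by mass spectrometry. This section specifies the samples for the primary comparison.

Halves accumulate when RNases escape their inhibitor RNH1 and oxidation disables the ligase RTCB. Arsenite triggers only the escape, hydrogen peroxide only the disabling, and menadione both. The antioxidant N-acetylcysteine (NAC) eliminates menadione-induced cleavage but spares arsenite's, so our pilot lysates cannot support an oxidative interpretation.

We will instead compare 100 µM menadione for 2 hours against vehicle, each with and without 5 mM NAC. Since findings vary between laboratories, capture will begin only after the analyst verifies by northern blot that halves appear and NAC prevents them. A non-thiol antioxidant must confirm this, because NAC can react with menadione.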